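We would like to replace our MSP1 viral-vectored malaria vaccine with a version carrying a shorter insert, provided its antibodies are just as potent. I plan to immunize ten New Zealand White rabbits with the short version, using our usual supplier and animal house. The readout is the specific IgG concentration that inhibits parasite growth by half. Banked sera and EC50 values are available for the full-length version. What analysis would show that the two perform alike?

You need a full-length group in the new study before any analysis can show that. Give one vectored malaria vaccine to two rabbit cohorts and their EC50s can be two- to threefold apart, even after the earlier sera are measured again. A worse vaccine could thus look just as good as your banked one.

This rests on very little data, and nobody knows the cause. Colony differences, vaccine lot, assay runs and chance are all possibilities, so don't count on your usual breed and animal house for protection.

First decide what loss of potency would be unacceptable. Use that margin and the spread of log EC50 between animals to size the groups. Then allocate a single shipment at random to the short version, the full-length version on its established regimen, and negative controls. Keep the time from last injection to bleed equal.

Measure everything together, with the groups balanced over plates. For specific IgG, use one tag-free MSP1 antigen in the ELISA and convert to mass with affinity-purified specific IgG. Titrate each animal's purified IgG against parasites, then calculate:

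specific IgG concentration = total IgG concentration × that animal's specific-to-total ratio.

Interpolate one EC50 per rabbit, recording a lower bound for any that fails to reach half inhibition.

Include individual banked sera in both assays, but never merge them with the new full-length group. Failure to reproduce their old values calls for a look at storage and the assays. Comparing them with the new full-length group may reveal a shift between studies, although it won't explain one.

Finally, calculate the short-to-full-length EC50 ratio and its confidence interval from the concurrent animals. A nonsignificant test is not evidence of equivalence. Switch only if the interval excludes your unacceptable loss and the short version also induces an adequate amount of specific IgG.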